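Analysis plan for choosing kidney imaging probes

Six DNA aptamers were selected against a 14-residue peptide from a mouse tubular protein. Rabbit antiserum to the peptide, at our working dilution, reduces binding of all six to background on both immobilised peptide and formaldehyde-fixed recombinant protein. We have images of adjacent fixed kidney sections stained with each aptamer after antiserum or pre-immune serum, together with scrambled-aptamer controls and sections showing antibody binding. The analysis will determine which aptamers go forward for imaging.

Staining that survives antiserum can be misleading when the antibodies cover one part of a peptide and the aptamer binds another. Here, the antiserum already prevents all six aptamers from binding both the peptide and the fixed protein. None has a site that the serum leaves available, so we will interpret tissue blocking in the usual way, without testing for simultaneous binding.

1. We will confirm that the antibodies reached the expected tubules throughout each control section. Runs with patchy antibody binding will be repeated, because poor access could leave genuine target unblocked.
2. We will check that paired sections share the same fixation, serum dilution, aptamer concentration and exposure. Folded tissue and saturated images will be excluded before treatment labels are revealed.
3. An analyst unaware of treatment will outline matching regions by anatomy and record their mean fluorescence. The corresponding scrambled-aptamer signal will be subtracted as background.
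4. For each pair, we will calculate the fraction remaining as corrected signal after antiserum divided by corrected signal after pre-immune serum. Aptamers with no clear signal after pre-immune serum will be recorded as unsuitable for staining.
5. We will average pairs within each mouse and report the mean and confidence interval across mice, since sections from one animal are not independent.
6. Aptamers whose staining falls to background will go forward, ranked by their signal relative to background after pre-immune serum. Those with unchanged staining will be classed as probably off-target and dropped. A reproducible partial reduction will be treated as mixed target and off-target staining, and those aptamers will also be set aside.

The report will show paired images for every candidate and describe where any residual signal lies. Successful blocking supports specificity but cannot exclude a related protein recognised by both reagents, so we will check the chosen probe on knockout kidney if it is available.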